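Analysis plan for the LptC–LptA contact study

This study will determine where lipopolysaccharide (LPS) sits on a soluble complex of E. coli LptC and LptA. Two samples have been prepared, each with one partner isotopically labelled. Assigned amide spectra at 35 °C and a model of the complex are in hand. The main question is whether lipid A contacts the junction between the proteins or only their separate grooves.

The usual approach would be to add molar equivalents of small, uniform rough LPS, but its poor solubility means that those equivalents overstate what the protein can reach. A functional complex could show no change, even with detergent present. We will therefore use smooth LPS as the primary ligand, relying on its O-antigen for dispersal. No negative result with rough LPS will be accepted without this retest.

**Samples.** LPS will be purified of protein, nucleic acid and capsular polysaccharide. All components will share detergent-free 50 mM phosphate, pH 8, containing 150 mM NaCl. We will use deuteration and TROSY, adding methyl labels if amide coverage is poor.

**Titration.** Doses will be expressed by mass because chain length varies. Spectra will be collected at 0, 0.1, 0.2, 0.4 and 0.8 mg/mL, with an extension towards 2 mg/mL if shifts are weak. Each addition will proceed only if peak intensities, divided by their LPS-free values, have held up. Domain-wide loss is possible around 0.2–0.5 mg/mL and probably reflects association with micelles. It will be reported as evidence of a binding domain only.

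**Calculation.** Combined shifts will be computed as √(ΔδH² + (0.14ΔδN)²). The threshold will be twice their standard deviation and may be as low as 0.02 ppm. Disappearing peaks will be tabulated separately. Saturation is not anticipated, and no Kd will be estimated.

**Interpretation.** A site will require spatial clustering on the assembled complex, since a junction site may be absent from either partner alone. If carbon-13 LPS is available, we will observe it with unlabelled complex. A new upfield acyl methyl signal without O-antigen changes will justify leaving the O-antigen out of docking.

**Limitations.** Precedent is confined to one transport system and one laboratory-purified serotype, so each batch will first be checked on a small sample. We will claim a binding region but no precise orientation.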